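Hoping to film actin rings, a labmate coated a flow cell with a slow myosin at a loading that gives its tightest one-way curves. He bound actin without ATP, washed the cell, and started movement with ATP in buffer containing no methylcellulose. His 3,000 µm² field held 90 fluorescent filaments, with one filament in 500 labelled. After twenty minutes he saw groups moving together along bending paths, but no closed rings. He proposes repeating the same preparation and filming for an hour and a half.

His proposal is sound. Waiting is a poor remedy when a surface carries several tens of filaments per square micrometre, because crowding apparently keeps actin in streams aligned by perfusion, leaving rings late and scarce. His count, however, works out to 90/(3,000 × 0.002), or 15 filaments/µm². That is already a moderate density, near the start of collective movement, and unbound actin has been removed. The ordinary explanation applies: a slow myosin can take 60–90 minutes to make rings, and he stopped at twenty.

He should keep the preparation as it is and record for the full 90 minutes from ATP addition. Closing the shutter between frames will preserve the fluorescence, although the frames must remain close enough to follow individual filaments. Towards the end, he should count rings that persist in one place and rotate the same way that single filaments turn. A few filaments running backwards are normal. Not every curving motor makes rings, and the longer movie is the right next test of this one.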